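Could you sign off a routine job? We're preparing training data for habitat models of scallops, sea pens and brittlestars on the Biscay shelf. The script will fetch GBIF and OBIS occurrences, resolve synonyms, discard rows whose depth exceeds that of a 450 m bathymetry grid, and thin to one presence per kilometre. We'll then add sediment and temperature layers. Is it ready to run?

One step imposes a hard limit just where genuine values are expected to cluster. Limits like that can't distinguish a bad entry from a good one nudged across by noise.

Your animals live on the bottom, so a little error in position, depth or grid may put them beneath it. Probably for that reason, this rule can strip out about half of the records with depths in mixed compilations, largely on the shelf, and leave only about 5% of survivors benthic. Your models could lose real presences and undervalue suitable ground.

I'd change that step before running. Have the script exclude rows reported deeper than 500 m but located shoreward of the 500 m contour, which may amount to only 0.3%. Make the pixel comparison a separate flag, raised when a row lies below the grid by more than its reported depth accuracy, and log the two totals independently. Evidence from other groups is mixed, and your taxa may behave differently, so test a random batch and map the flags. Then fit the models with and without flagged presences to see whether the predictions move.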